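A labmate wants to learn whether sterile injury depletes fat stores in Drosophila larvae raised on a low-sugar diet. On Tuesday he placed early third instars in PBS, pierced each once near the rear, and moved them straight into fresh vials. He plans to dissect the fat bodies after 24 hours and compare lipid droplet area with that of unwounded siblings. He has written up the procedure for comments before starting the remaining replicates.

Change the wounding medium before continuing. Larvae pierced in PBS often expel gut and fat body, so he risks losing animals and damaging the very tissue he measures. He should submerge them in mineral oil, pierce them there, and chill them in that oil on ice for ten minutes before feeding resumes. Unwounded siblings need identical oil and cold exposure. Oil helps keep organs inside, although the gain has not been quantified. A practice batch, scored for protruding tissue after chilling and survival overnight, will show his usable yield.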